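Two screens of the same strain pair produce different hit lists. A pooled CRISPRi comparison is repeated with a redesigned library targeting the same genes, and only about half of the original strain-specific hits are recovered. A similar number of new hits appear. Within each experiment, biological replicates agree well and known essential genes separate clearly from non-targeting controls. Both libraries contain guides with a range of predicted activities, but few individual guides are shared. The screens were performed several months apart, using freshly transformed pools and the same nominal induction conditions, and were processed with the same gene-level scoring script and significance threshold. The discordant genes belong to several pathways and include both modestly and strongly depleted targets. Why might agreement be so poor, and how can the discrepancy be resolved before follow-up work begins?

The likeliest cause is that the libraries sample different parts of each gene's knockdown curve. Strains often differ only over a narrow range, with weaker knockdown harming neither and stronger knockdown crippling both. Predicted activity is imprecise, so one library can cover that window while the other misses it. Replicate agreement and essential-gene separation would look good either way.

Thresholding probably contributes too, since two moderately powered screens can easily share only half their hits. Check this first by plotting the gene-level strain differences from one screen against the other, with confidence intervals. If discordant genes have similar effects but fall on opposite sides of the cutoff, the screens agree and should be analysed jointly with a screen term.

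For genes whose effects really differ, plot each guide's fitness in one strain against its fitness in the other, coloured by library. If both libraries follow one curve but occupy different stretches, guide strength is the explanation, and a combined fit usually resolves it. Strongly depleted genes may differ only at their weakest guides, which a whole-curve score dilutes. Also compare fitted fitness between strains at zero predicted activity (or the weakest covered), leaving the intercept free, and keep hits from either score. If a hit rests on one guide or one family of mismatched guides, suspect an off-target effect, a strain-specific target variant or low starting counts, and rescore without it.

The remaining possibility is a difference between runs, particularly in effective induction or number of doublings. This tends to shift many genes together, including the few shared guides. Express fitness per doubling for each strain, normalise to non-targeting controls, and flag guides at the counting floor. If the shift is confined to one strain, check that stock and its dCas9 activity.

If reanalysis leaves the matter open, test about six discordant genes and two concordant ones individually, using informative guides from both libraries in both strains in one experiment. Differences that follow the guides implicate library design, while those that vanish point to run conditions or noise. Follow-up can start with the shared hits, but keep single-screen hits supported by several independent guides wherever the other library missed the informative range.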